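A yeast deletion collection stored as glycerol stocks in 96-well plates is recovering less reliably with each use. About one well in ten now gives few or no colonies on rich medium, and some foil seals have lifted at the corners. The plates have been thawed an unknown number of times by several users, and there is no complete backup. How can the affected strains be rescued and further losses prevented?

Repeated thawing is the likeliest cause, and most weak wells can probably be rescued. Stop routine access now, and use the next thaw to make a complete backup, starting with the worst plates. Lifted seals may also have allowed drying or cross-contamination. Losses at the edges point to seals, whole failing plates to thawing, and consistently small colonies to naturally sick mutants.

Have fresh plates ready and thaw one source plate at a time. Spin briefly before peeling the foil, then resuspend carefully, since cells settle and pins can miss them. Transfer about 5 µl into 150 µl of rich medium (YPD for budding yeast, YES for fission yeast), spot onto agar too, and promptly reseal and refreeze the original.

For known weak wells, use that same thaw to spread 20 to 50 µl on rich agar and put a similar amount into 1 ml of broth. Rinse dried wells with medium and plate that. Leave out antibiotic selection initially, and allow a week at 25 to 30°C. Then confirm the marker, usually G418 resistance, and keep several colonies, since a lone vigorous survivor may be a contaminant or suppressor. Check rescued strains and a sample from under lifted seals by deletion-specific PCR or barcode sequencing, because G418 cannot distinguish library strains. Anything still missing is best reordered, requested from another lab or remade.

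Freeze freshly grown cultures in 15 to 25% glycerol at −80°C as three sets: an untouched master, a backup in another freezer and a working copy. Use foil rated for that temperature, rolled firmly onto dry rims, and label the plate bodies. Keep an empty well in a different position on each plate, where the layout allows, to reveal mix-ups and contamination.

Finally, put one person in charge, log every thaw and replace working plates after about five. For single strains, scrape the frozen well with the plate on dry ice.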